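A virologist would naturally assume that Gag, a viral shell protein, has formed particles if it can be spun out of filtered culture fluid. However, a mutant that builds no recognisable shells can sediment too, probably as aggregates on shed membrane. An essential part of Gag then seems unnecessary.

Similarly, a routine antibody test for ANGPTL3, a blood enzyme inhibitor, detects both the active three-chain form and apparently inactive single chains. It overreports the working inhibitor. Neither method distinguishes the protein's state of assembly.

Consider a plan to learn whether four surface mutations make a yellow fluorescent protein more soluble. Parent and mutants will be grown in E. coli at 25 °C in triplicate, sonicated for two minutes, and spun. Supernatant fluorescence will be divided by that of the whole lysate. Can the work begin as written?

The plan infers a molecular state from a signal that several states can give, so the unwanted ones will swell the estimate. Bright aggregates are the counterpart of the membrane-borne Gag and the single chains. Sonication can send them into the supernatant, probably by breaking them up. An aggregating parent might then look as good as an improved mutant, and a useful mutation would be discarded.

The earlier cases call for a more selective detector, whereas this one calls first for gentler preparation. Replace sonication with 15 minutes of rocking in B-PER, a mild detergent, at 4 mL per gram of cells. After 10 minutes above 20,000 × g, resuspend the pellet to equal volume and calculate the fraction of fluorescence extracted.

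This advice rests on practical experience, which is mixed. Test it by lysing the parent and soluble mEGFP both ways. If only the parent extracts poorly in detergent, suspect that sonication conceals its aggregation.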